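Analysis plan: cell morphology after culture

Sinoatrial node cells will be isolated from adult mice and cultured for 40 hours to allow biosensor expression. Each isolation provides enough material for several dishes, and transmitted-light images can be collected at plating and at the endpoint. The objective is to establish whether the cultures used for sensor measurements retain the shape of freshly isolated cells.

We will use 20 µM (S)-nitro-blebbistatin to retain length and spindle fraction. Because results vary between laboratories, sister dishes will test 6.5 µM blebbistatin, 10 mM butanedione monoxime (BDM) and no supplement. Blebbistatin should retain length while losing some spindles. BDM and unsupplemented cultures should shorten and round up, leaving a few fresh-looking cells that would make selected images misleading. We will therefore score random, wide fields at both times, reporting 100 × elongated cells / all cells, midline length and cells per field, with rounded cells included throughout.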